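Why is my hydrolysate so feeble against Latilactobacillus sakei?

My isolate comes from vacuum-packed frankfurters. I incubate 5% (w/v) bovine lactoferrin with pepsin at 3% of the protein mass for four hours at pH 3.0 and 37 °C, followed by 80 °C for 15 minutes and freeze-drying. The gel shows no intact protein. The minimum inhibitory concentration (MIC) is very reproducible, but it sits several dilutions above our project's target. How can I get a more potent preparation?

Best answer: Most people would reach for an ultrafiltration membrane to enrich the small peptides. However, size fractions can be far weaker than the whole digest, and those below 10 kDa may do nothing.

Look at your 80 °C step instead, which can push the MIC up something like twentyfold. It seems safe because lactoferricin resists heat, but a crude digest may rely on bigger fragments or combinations of peptides. These might unfold or aggregate, though the mechanism is unproven. Repeating the same treatment simply reproduces the same loss.

Keep your digestion conditions, then slowly stir in 1 M NaOH until the pH remains at 8.0. This inactivates pepsin, although it would not stop trypsin or chymotrypsin. Freeze-dry everything and assay it beside intact lactoferrin and a salt-matched enzyme blank, using one endpoint and starting-protein concentrations.

The size of the benefit rests on little evidence, so heat half of each new batch for comparison, matching final pH and salt. An MIC at least fourfold higher in the heated halves of independent batches points to real loss. Then confirm activity in the frankfurters, including any cooking after addition.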